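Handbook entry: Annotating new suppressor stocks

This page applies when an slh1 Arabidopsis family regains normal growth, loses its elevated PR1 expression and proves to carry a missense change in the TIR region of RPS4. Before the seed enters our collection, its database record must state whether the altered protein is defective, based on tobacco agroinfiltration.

1. Express the substitution in the autoactive fragment (residues 1–250) alone, because this can expose defects that the overexpressed receptor pair conceals.

2. Also test full-length RPS4 with its activating partners to assess the complex. Run wild-type controls for both formats.

3. Immunoblot before tissue collapses to exclude poor accumulation.

4. Record "impaired" when either assay repeatedly shows reduced death with normal protein, since full-length activity cannot clear an allele.

5. Confirm fragment-only defects by crossing, because their importance in the plant remains poorly tested.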